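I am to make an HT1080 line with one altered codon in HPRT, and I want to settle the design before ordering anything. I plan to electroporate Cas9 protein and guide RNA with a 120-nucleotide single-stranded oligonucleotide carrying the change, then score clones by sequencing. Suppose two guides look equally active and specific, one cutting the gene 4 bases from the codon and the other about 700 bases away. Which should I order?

HPRT in HT1080 makes me pause, because there is a case in these cells where a close cut loses edits. When an electroporated plasmid donor is opened by I-SceI within its homology, most targeted clones lack an edit lying a few hundred bases from the break. For that job I would deliver the plasmid as a circle, express I-SceI in the cells and leave about 0.5 to 1.2 kb between site and edit.

But my donor is an oligonucleotide, and it is never cut. Cas9 breaks the chromosome, so the sequence that gets replaced near the break is the old sequence I want gone. Copying from an oligonucleotide falls off steeply within a few tens of bases, and a 120-mer could not even span a codon and a cut 700 bases apart. The ordinary rule of cutting close applies, so these are my steps.

1. I'll sequence the region in our own cell stock to make sure the guide and donor match it.
2. I'll center the oligonucleotide roughly on the cut. If the new codon doesn't disrupt guide recognition, I'll add a silent change in the PAM or seed region to limit recutting.
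3. I'll assemble Cas9 with the guide, add the oligonucleotide and electroporate with our normal HT1080 settings, keeping a mock sample.
4. After about three days, I'll amplify the site from the pool with primers outside the donor sequence. The edited fraction of reads will tell me how many clones to grow.
5. I'll isolate single cells, expand them and sequence each clone. HPRT is single-copy here, so I want one clean edited sequence with no indel.
6. I'll freeze several independent correct clones, along with an unedited clone as a control.

I'm ordering the guide that cuts 4 bases from the codon.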